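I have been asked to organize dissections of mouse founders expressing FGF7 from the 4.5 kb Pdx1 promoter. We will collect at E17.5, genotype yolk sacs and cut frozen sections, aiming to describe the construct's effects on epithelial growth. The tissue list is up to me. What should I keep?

I could copy the promoter's published domain, but that would trust a label's exclusivity under new conditions, where unexamined populations may share it. Stool genes used to identify bile acid converters overcall them in short bowel syndrome, probably because other bacteria carry similar genes.

My extra population could be in lung, which shares the pancreas's foregut origin, shows faint early PDX1 and responds to FGF7. Keeping only digestive organs could understate the phenotype.

With the related FGF10, this promoter malforms lung in about half of founders, sometimes in one lobe, apparently by preserving the expressing progenitors. For FGF7 I can only suspect it. To find out, I will keep every lung lobe separately, alongside pancreas, stomach and duodenum, and compare branching and transgene in situ signal at several levels with nontransgenic littermates.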